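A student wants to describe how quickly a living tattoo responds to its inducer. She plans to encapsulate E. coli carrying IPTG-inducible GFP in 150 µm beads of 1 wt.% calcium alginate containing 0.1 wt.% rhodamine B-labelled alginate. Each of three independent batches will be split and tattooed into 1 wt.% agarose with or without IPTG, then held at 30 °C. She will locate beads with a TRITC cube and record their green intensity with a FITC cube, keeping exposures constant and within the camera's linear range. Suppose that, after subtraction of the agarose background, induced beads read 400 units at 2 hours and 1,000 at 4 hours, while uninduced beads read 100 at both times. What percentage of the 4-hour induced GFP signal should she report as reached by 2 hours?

If her percentage came out wrong, I would first suspect light that belongs to the beads but isn't induced GFP. Rhodamine B can leak into a FITC channel, and subtracting the surrounding agarose leaves that contribution in place, along with cell autofluorescence and leaky expression. However, her uninduced beads come from the same batches and contain the same dye, so they measure this combined baseline. It is 100 units, which is enough to matter, and she can remove it without knowing its source.

What that control can't see is a baseline that changes only with IPTG, for example because induction slows growth. Even if the baseline in induced beads fell to 50 at both times, the answer would move only about four percentage points. IPTG has no reason to alter rhodamine fluorescence, and the steady uninduced reading argues against appreciable drift, so I expect a smaller error than that.

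She should report about 33%, calculated as (400 − 100)/(1,000 − 100), working it out for each batch. Dividing 400 by 1,000 to get 40% would count the baseline as induced GFP. The figure describes fluorescence relative to the 4-hour reading, which need not be a plateau.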